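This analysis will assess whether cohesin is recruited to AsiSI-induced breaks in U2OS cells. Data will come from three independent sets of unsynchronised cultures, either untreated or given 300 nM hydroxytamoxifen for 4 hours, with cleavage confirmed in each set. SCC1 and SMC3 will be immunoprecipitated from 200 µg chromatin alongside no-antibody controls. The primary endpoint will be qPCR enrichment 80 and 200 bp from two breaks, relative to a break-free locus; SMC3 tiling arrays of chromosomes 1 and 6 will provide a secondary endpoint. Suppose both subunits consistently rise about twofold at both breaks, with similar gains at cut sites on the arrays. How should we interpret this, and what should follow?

The first consideration is how much of the population contributes to the signal. Roughly 20% of unsynchronised U2OS cells might be in G2, and about half in S or G2 together. If recruitment occurred only in those cells, a twofold average would correspond to about sixfold in G2 alone, or threefold across S and G2, assuming similar baselines. Incomplete cutting acts in the same direction: with roughly 20 to 30% of copies broken, twofold overall implies four- to sixfold per broken copy. Dilution would matter if it hid the signal, but here a consistent rise has survived it.

A second possibility is that damage shifts the cell cycle and raises cohesin binding generally. Four hours is only about a sixth of a cycle, so checkpoint arrest could move perhaps 15% of cells at most, too few to double occupancy. Normalisation to the break-free locus also cancels a general rise. Meanwhile, cohesin loading takes minutes to tens of minutes, so the induction allows ample time.

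Finally, the probes lie close enough to the ends for resection to remove some template. This would tend to lower recovery rather than create enrichment. Nonspecific recovery of broken chromatin is addressed by the no-antibody controls, and agreement between two subunits, two breaks and the arrays makes a reagent or locus artefact unlikely.

The result should be read as modest, reproducible recruitment of cohesin to AsiSI-induced breaks. The twofold figure is a population average that probably understates the gain per break, and it does not establish cell-cycle dependence or a role in repair. The next steps are to map the width of the enrichment with the arrays and more distant primers, compare G1 and G2 cells with cleavage measured in each, and deplete SCC1 or the loader NIPBL to test effects on γH2AX and repair.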